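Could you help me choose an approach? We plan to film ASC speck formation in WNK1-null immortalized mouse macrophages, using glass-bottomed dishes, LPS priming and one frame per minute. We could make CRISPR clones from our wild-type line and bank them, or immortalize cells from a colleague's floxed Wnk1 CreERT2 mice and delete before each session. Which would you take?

The routes differ in how long cells must live with the alteration before you use them. If it is harmful, prolonged growth leaves you with those that avoided it. Bacterial defence plasmids show a similar pattern: some cloning strains return only broken copies, possibly because working ones hurt the host.

For you, the escapers would be clones retaining a Wnk1 allele. WNK1 limits the ion loss that triggers NLRP3, so complete knockouts probably undergo pyroptosis during expansion. You could spend weeks banking heterozygotes, which still restrain NLRP3 and would make WNK1 look unimportant.

Take the Cre route. Stable knockout appears to be selected against in immortalized macrophages with an intact inflammasome. Removing NLRP3 or ASC permits cloning but abolishes the specks you want to watch, while removing caspase-1 permits cloning and preserves specks but means obtaining another parent line. Expand the floxed cells first, and bank them undeleted. Find an effective 4-hydroxytamoxifen dose by immunoblot, using a gradient gel and overnight cold transfer because WNK1 is large. For each session, treat a fresh batch for 48 hours and film promptly alongside treated controls.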